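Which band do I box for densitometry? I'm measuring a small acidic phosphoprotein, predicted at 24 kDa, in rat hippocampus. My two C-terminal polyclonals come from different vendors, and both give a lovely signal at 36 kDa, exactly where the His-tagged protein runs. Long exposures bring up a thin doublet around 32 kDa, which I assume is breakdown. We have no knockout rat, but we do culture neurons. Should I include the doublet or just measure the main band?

The usual choice is the strong band that both antibodies share and that matches the standard, but those clues can all be wrong together. Two C-terminal antibodies may recognize the same abundant, unrelated protein. A tag can also retard your standard more than its mass suggests, placing it beside that protein. Your doublet could be the real target, so give each band its own test.

First, ask the vendors for the immunogen boundaries. If they overlap, count the antibodies as one line of evidence. Get an N-terminal antibody too.

Second, transfect cells with untagged cDNA, tagged cDNA and empty vector. Run them beside hippocampus and probe for the protein itself. The untagged product is your position marker. Be suspicious of any tissue band above a longer tagged version carrying similar modifications.

Third, look up the age and brain region with the most mRNA, and include that material so a weak antibody has a fair chance.

Fourth, do the experiment that matters most. Knock the gene down in your neurons, confirm depletion by RT-qPCR, and allow time for protein turnover. Load equal amounts of control and knockdown lysate, and see which band fades with all three antibodies.

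Fifth, since you lack a knockout, add a species whose protein differs within one immunogen. A true band should be missing with that antibody yet visible with one against a conserved region. Enrich on phosphate-affinity beads first, or absence may only mean scarcity.

Box whatever fades on knockdown, reacts at both termini and runs with the untagged protein. If that is the doublet, mass spectrometry of each purified band can test whether phosphorylation explains it. A band unmoved by effective depletion is probably nonspecific.

The evidence behind this advice is narrow, and your upper band may yet pass. Until you have the controls, report apparent sizes without naming either signal.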